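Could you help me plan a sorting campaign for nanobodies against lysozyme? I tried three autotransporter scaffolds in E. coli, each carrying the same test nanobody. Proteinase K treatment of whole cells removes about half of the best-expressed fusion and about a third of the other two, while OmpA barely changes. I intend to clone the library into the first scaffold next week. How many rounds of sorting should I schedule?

Most people would pick the biggest loss and start cloning, but that scaffold may simply damage the envelope most. Protease entering leaky cells can remove half of an internal fusion while sparing OmpA, and sorting cannot enrich hidden nanobodies.

Before scheduling rounds, reprobe each scaffold's mock and digested samples for soluble periplasmic SurA. Divide digested by mock for both proteins. Advance a scaffold only if its fusion's surviving fraction is clearly below SurA's and unpermeabilized cells stain for the nanobody. If none qualifies, weaken induction and retest.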